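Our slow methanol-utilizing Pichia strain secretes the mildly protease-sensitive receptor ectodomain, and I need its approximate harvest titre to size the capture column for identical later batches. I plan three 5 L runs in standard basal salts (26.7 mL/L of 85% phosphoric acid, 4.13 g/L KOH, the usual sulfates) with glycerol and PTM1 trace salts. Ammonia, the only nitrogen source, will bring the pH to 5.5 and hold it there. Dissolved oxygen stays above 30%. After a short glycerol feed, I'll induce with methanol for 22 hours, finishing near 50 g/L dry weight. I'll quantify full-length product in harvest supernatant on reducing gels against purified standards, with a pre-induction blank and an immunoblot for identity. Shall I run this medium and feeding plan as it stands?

I need an approximate full-length titre for this exact process, so a modest yield is acceptable. What would hurt is a culture that fails unpredictably or a measurement that misrepresents later batches.

Nitrogen is my first doubt. Ammonia arrives only on pH demand, and starvation during induction could promote proteolysis. The phosphoric acid is about 14.7 M, so 26.7 mL/L gives 0.39 M. KOH supplies only about 0.07 M base. Reaching pH 5.5 means neutralizing a little over one proton per phosphate, which takes roughly 0.33 M ammonia, or 4.6 g/L nitrogen, before growth starts. At about 8% nitrogen, 50 g/L dry cells need 4 g/L. The initial charge alone roughly covers that, and ammonium uptake releases protons, which calls in more ammonia. I can set starvation aside.

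Next I consider the salts. Some calcium and magnesium phosphate may precipitate at pH 5.5, but this recipe is rich enough for around twice my biomass, and PTM1 supplies the trace metals. Any effect of haze or high ionic strength on secretion will recur in the later batches, so it belongs in the number I'm measuring.

A slow methanol utilizer could accumulate methanol, and 22 hours may fall short of peak titre. However, the glycerol feed provides a transition out of repression, oxygen is controlled, and I'm sizing for a 22-hour harvest under this same feed. If the feed makes induction erratic, three runs should give me a rough view of that spread.

Proteolysis remains possible at pH 5.5, although short induction and moderate density should limit lysis and exposure. I'm measuring the intact material left at harvest, so those losses are already counted. Fragments might occupy some resin, but an amount large enough to upset approximate sizing should be visible on the gel or blot.

Could I misread the band? Glycosylation may broaden or shift it, but the immunoblot locates it, the pre-induction blank helps distinguish host bands, and reduction separates nicked chains that disulfides would otherwise hold together. Against purified standards, I expect errors of tens of percent, which is adequate for choosing a column.

None of this gives me a reason to alter the medium or feed. I'll run the three batches as planned.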